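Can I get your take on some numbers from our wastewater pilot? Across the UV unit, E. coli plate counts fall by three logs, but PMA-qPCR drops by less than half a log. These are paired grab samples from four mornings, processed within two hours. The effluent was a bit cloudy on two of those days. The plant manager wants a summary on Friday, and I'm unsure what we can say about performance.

You can report that the unit reduced culturable E. coli by about three logs (99.9%) on the four mornings tested. The PMA-qPCR result is expected and doesn't indicate poor performance.

PMA suppresses signal from cells with damaged membranes, but UV works by damaging DNA and leaves membranes largely intact. A short qPCR amplicon also misses most of that damage, so inactivated cells still amplify. Culture is the appropriate measure here, and the usual basis for permits.

Before Friday, I'd pull together the following:

- Tabulate inlet counts, outlet counts and log reduction for each morning. Where nothing grew, use the detection limit and report the reduction as "at least" that value.
- Compare outlet counts with your discharge or reuse limit, since compliance usually depends on the final concentration.
- Mark the cloudy days and add any logged flow, UV dose, transmittance and turbidity. Particles can shield bacteria, so similar results on those days would be encouraging, though two days can't establish reliability.

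For the manager, you could write: "UV treatment reduced culturable E. coli by approximately 99.9% in paired samples from four mornings, including two with cloudy effluent. A DNA-based test showed little change, as expected, because it also detects UV-inactivated bacteria. These preliminary results support effective E. coli disinfection under the conditions sampled. Performance at peak flow, recovery after discharge and other organisms have not been assessed."

Next round, I'd drop PMA-qPCR and collect 10 to 20 pairs covering peak flow and wet weather, measuring suspended solids and transmittance at 254 nm each time. Keep those samples cold and dark. Some E. coli can repair UV damage, so also hold split outlet samples in light and darkness at discharge temperature, plating at 6 and 24 hours.

If cloudy days perform worse, a collimated beam test will show why. Counts that plateau with increasing dose point to particle shielding and a need for better filtration, while a continued fall favours more UV.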